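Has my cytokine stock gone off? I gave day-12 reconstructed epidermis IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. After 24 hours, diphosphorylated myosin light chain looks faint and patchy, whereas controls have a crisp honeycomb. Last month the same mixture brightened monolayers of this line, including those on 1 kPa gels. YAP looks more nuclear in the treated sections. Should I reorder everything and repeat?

Keep the stock for now, because fading and fragmentation are the expected tissue response. These cytokines can move myosin phosphorylation in opposite directions in monolayers and epidermis, and softening the substrate does not remove that difference. Your honeycomb belongs to differentiated cells held together by junctions. Inflammation impairs both differentiation and junctions, which may explain its loss, though that is unproven.

Test the stock by measuring IL-8, CCL20 or IL-36γ induction and checking that it still brightens parallel monolayers. Then stain sections for both the Ser19 and Thr18/Ser19 forms. Subtract background, average across the epidermis, and normalize to untreated tissue. Follow with individual layers and border continuity. Add keratin 10, E-cadherin and β-catenin staining, including a 48-hour point, since junctional transcripts may stay unchanged.

Your YAP observation fits. Its background-subtracted nuclear/cytoplasmic ratio rises in both models, and junctions deteriorate in both, so neither indicates increased myosin phosphorylation.

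Repeat in independent cultures, because support for this reversal comes mostly from one immortalized line. Report it as reduced phosphorylation, since you have not measured tension.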